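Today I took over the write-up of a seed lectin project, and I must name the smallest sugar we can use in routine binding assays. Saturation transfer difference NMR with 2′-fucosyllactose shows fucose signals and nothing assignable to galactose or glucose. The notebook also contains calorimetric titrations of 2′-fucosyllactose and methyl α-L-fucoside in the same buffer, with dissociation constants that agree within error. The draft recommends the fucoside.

Could galactose be contributing unseen? That would concern me if the recommendation rested on its missing NMR signals, since a neighbouring residue can bind through hydroxyls or beside overlapped protons. Here, though, calorimetry already shows that fucose binds just as well with the other two sugars removed. There is no lost affinity for a hidden contact to explain, so the straightforward reading of the spectrum holds. I will report fucose as sufficient, cite both measurements and order the methyl fucoside for our assays.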